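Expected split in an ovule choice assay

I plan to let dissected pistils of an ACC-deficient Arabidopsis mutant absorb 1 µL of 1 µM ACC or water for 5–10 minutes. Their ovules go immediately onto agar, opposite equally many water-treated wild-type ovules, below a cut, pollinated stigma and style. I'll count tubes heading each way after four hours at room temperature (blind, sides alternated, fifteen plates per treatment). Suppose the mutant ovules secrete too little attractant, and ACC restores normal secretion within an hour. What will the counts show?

I'm picturing tubes leaving the cut style and meeting attractant from two equal groups of ovules. Their split should reflect the relative strength of those sources, so the wild-type side provides a reference on every plate.

My first thought is that ACC carried on the treated ovules might enter the agar and draw tubes directly, imitating rescue. But 1 µL of 1 µM is only 1 pmol for the whole pistil. Much of that will remain in the discarded tissue or liquid, and the ovules probably carry only a small fraction. A small molecule spreads roughly a few millimetres through agar in a couple of hours, so this one-off dose should flatten across the choice area before most tubes arrive. Even the entire dose spread through 10 µL would be only 100 nM, and the likely level is far lower. To mislead me, ACC would have to be a very potent attractant in a faint, fading gradient, competing with continuously secreting wild-type ovules. That seems unlikely.

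I also wonder about timing, since the ovules are plated before secretion has recovered. Tubes generally need a couple of hours or more to traverse the style and approach the ovules, however, so recovery within an hour comes early enough. The wild-type ovules get a short head start, but that should produce at most a slight residual preference by the time the tubes choose.

I therefore expect water-treated mutant ovules to draw clearly fewer than half of the tubes that choose a side, with the majority heading toward wild type. After ACC treatment, the split should move to about 50:50, since restoring normal secretion makes the two sides equivalent. The size of the initial imbalance depends on how deficient the mutant is, and the evidence for rescue will be the rise in the mutant's share per plate between treatments.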